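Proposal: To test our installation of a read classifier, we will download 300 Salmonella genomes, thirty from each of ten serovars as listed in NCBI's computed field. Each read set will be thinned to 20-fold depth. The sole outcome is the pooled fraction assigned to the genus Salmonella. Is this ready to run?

Review: The test set is chosen by inherited software calls, which gave me pause. If those calls don't reproduce, a tool can be penalised for correct answers. Stored Salmonella serovars can indeed differ from a local run of the same program in about 5% of genomes, for unknown reasons, and a serovar benchmark would need fresh calls, with antigen-gene trees and genome clustering to settle disputes.

That harm requires the score to depend on the serovar, however, and yours depends only on the genus. Some of your genomes may well be filed under a relative's name, but they are still Salmonella, so the correct answer for each is unchanged. Use the listed labels and run it as written.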